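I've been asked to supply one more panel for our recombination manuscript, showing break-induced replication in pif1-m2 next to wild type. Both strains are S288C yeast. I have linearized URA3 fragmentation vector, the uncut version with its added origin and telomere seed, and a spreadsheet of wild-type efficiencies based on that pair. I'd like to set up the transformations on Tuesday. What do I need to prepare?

The numbers for this panel come from dividing colonies that required repair by colonies that didn't. I'm trusting the second count to tell me how transformable the cells are. With our circle in pif1-m2, I can't trust it, because that combination can give no colonies at all. Then I'd have no ratio. Even a partial drop would flatter the mutant's repair. It's probably the seed, though I can't exclude something else on the plasmid.

So I need a prep of pRS416. It is centromeric and seed-free, uses the same URA3 selection, and transforms pif1-m2. I'll split the competent cells, add 100 ng of linearized vector to one tube and 100 ng of pRS416 to the other, and take vector colonies over pRS416 colonies.

Can I keep the spreadsheet's wild-type bar? No, because wild type gives a different efficiency with each control. If the new plasmid transforms better, my mutant would look worse for that reason alone. Those numbers stay out of this panel. On Monday I'll start both cultures, and on Tuesday both strains get pRS416.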